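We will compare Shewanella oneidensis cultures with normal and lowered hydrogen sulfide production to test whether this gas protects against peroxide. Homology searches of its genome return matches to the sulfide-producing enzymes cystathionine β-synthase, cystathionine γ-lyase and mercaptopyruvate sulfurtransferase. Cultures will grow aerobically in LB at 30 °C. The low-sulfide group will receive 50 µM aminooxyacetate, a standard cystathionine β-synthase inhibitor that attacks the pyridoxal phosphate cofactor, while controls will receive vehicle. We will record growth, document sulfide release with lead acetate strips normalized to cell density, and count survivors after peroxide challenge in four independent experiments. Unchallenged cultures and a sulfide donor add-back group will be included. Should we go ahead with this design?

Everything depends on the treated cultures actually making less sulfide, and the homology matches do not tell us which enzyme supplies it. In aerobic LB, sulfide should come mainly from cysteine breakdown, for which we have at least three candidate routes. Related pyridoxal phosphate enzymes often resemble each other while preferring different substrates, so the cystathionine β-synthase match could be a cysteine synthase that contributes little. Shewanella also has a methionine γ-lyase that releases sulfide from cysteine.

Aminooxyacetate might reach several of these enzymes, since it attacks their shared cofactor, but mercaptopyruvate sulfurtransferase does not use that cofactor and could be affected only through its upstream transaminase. But what would inhibiting a cysteine synthase do? It joins sulfide to O-acetylserine, so it removes the gas we are measuring. Blocking it while a producer keeps working would make more sulfide escape, and our treatment could act backwards.

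One could equally argue that cells in rich medium make too little cysteine for this to matter, and thought alone will not settle that. Experimental evidence in Shewanella, though limited, points one way: the sink is substantial in LB, and this dose tends to increase release. Inhibition of the cysteine synthase CysK is the probable explanation, although it remains unproven. Treated and vehicle cultures under lightly stained strips would show the direction within a day.

We should replace aminooxyacetate with deletion of the methionine γ-lyase gene, mdeA, which accounts for most of the output. We should verify lower sulfide per cell first, and include a complemented strain in the planned peroxide challenge. That is very likely to give the contrast we need, whereas the original design would probably invert it.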